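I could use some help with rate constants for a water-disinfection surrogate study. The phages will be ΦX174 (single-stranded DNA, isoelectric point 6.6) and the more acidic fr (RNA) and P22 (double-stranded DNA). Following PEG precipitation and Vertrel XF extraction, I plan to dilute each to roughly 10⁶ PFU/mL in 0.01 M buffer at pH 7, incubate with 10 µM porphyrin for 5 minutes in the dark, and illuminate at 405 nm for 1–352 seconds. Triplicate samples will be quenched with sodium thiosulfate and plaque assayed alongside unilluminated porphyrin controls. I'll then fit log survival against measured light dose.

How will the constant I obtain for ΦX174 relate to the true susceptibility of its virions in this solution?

The fitted slope reflects the susceptibility of individual virions if each plaque comes from about one particle and the particles are similarly exposed. Since pH 7 is close to ΦX174's isoelectric point, its virions will repel one another only weakly, so it is reasonable to ask whether clumping could make them look resistant.

To clump, though, they must meet. The diffusion-limited collision constant for similar particles in water is roughly 10⁻¹¹ mL per second. At 10⁶ particles per mL, that gives an encounter time of around a day, even if every collision sticks. Allowing ten physical particles per plaque-forming unit still leaves hours, whereas your dark incubation and longest exposure together last about eleven minutes. Only a small fraction could even form pairs.

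Clumps could also be carried over from the concentrated stock, but solvent extraction and extensive dilution out of PEG favour dispersal. Shielding would require sizeable clusters, since singlet oxygen travels roughly 100–200 nm in water and a virion is only about 30 nm across. If multi-virion clumps were abundant, the need to inactivate every member would produce a shoulder or tail in the curves you are already collecting. Nothing in this preparation gives much reason to expect that, so I would keep the buffer as planned.

ΦX174's near-neutral charge may mean that it attracts less porphyrin than fr or P22, if your compound is cationic. Any resulting slowness is part of its real susceptibility in this solution. Your unilluminated controls will account for dark losses.

The constant should therefore be a good estimate, within experimental error, of the virions' true susceptibility to 10 µM porphyrin and 405 nm light in this buffer.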